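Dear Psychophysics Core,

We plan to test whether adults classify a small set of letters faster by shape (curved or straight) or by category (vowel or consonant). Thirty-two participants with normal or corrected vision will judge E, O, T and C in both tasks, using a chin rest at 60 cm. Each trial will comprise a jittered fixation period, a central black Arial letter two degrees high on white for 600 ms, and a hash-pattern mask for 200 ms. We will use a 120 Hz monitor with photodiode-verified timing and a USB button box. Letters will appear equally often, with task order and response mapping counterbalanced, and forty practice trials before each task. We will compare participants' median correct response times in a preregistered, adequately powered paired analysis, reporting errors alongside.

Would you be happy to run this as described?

Let us put the four capitals in a square. E is a straight vowel, O a curved vowel, T a straight consonant and C a curved consonant. Shape and category are fully crossed, so neither predicts the other, and each task divides identical stimuli into two equally frequent responses. Arial also gives us unambiguous straight and curved forms.

The first risk is that C and O look alike. They share a response in the shape task but must be distinguished in the category task, which could favour shape. At two degrees and high contrast, however, the gap in C is easily visible. Any remaining benefit from grouping similar forms is part of what classifying by shape means. It would undermine a general claim about access to abstract letter knowledge, but your question concerns speed with this small set.

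Next, participants might memorise pairs of letters instead of consulting the stated rule. That is possible in both tasks, and each has the same memory load and practice. Carryover could slow the second task because two letters change buttons, but counterbalancing order and mapping spreads that cost across conditions.

Could the mask cut short the slower judgement? That would matter with exposures near threshold, but 600 ms is ample for identifying one central letter, and the decision can continue after it disappears. Display timing is verified, and any button-box delay is shared by both tasks, so it should cancel in the paired difference. Medians limit the influence of occasional lapses, while the error rates will show whether participants bought speed with accuracy.

Yes, I would be happy to run this as described. I am fairly confident that the risk of a misleading comparison is low, and that it will tell us which judgement adults make faster for these four letters.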